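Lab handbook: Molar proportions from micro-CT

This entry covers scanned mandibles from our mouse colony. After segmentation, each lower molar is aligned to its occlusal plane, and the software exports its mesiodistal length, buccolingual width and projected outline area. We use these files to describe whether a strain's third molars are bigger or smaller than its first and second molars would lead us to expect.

1. Keep length, length × width and outline area for the same animals. Using only the outline is tempting, but whether outlines remove disagreement between measures is untested.

2. Repeat the alignment and measurement, so that you know how much variation is error.

3. Compute D = (M3 − 2M2 + M1)/M1 per animal, separately for every measure. The inhibitory cascade predicts zero. A narrow third molar can exceed its predicted length yet miss its predicted area, and finer scanning cannot remove a real difference in shape.

4. Bootstrap the animals to obtain a 95% interval for each mean, since a sign alone may reflect sampling noise.

5. Record the direction for length and for area side by side. Neither takes precedence, because area is the model's original variable, while length may be less genetically tied to body size.

6. Label the tooth simply "larger" or "smaller" only when the intervals lie on the same side of zero. Otherwise, keep the findings separate and check width ratios, because crown shape may explain the difference.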